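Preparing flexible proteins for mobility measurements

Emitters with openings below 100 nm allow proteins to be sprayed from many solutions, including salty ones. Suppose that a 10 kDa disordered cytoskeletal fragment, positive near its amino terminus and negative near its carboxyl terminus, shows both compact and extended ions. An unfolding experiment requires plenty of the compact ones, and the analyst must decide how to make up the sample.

The usual choice is a solution of near-physiological ionic strength, but this weakens the very attraction that keeps such a fragment compact. Screened chains expand before spraying and appear at higher charge and larger cross section. Any tightening by bound sodium is minor in comparison.

Instead, total the ionic strength as I = ½Σcᵢzᵢ², using every ion's concentration and charge, volatile or otherwise, and keep it low. Begin near 20 mM ammonium acetate with no NaCl. Few data support generalising this, so verify it with a short concentration series, examining all charge states.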